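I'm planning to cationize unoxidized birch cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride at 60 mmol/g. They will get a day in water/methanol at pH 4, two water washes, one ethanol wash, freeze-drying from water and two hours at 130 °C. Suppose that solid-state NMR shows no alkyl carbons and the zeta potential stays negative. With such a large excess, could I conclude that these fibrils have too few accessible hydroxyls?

Best answer: Look at the order of operations. You would be cleaning the solid before making its coating permanent. In any such sequence, a blank result has two explanations: the surface couldn't react, or the reagent was removed before it had the chance. Analysing the finished solid won't separate them, however many instruments agree.

Your cure is meant to lock the silane down, but three washes come first. You could end up blaming the birch and discarding perfectly usable fibrils.

With this silane, the customary pH 4 leaves only traces after water washing and nothing detectable after ethanol, even at a large excess. Your supposed result would therefore say nothing about hydroxyl accessibility. Reaction at pH 8 gives cationic fibrils that withstand ethanol, probably because the silane condenses before you wash.

For each dry gram, add 83 mL of 42 wt% methanolic silane to 333 mL water, adjust to pH 8 and stir for two hours. Combine this with 33 g of 3 wt% fibrils that have been stirred with 133 mL methanol. Recheck the pH and stir for 24 hours at room temperature, then wash, dry and cure. Repeat your two measurements beside untreated fibrils. Report a positive result as retained silane, since neither test proves grafting, and use electron microscopy to look for the roughly 10 µm particles that also form at this pH.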